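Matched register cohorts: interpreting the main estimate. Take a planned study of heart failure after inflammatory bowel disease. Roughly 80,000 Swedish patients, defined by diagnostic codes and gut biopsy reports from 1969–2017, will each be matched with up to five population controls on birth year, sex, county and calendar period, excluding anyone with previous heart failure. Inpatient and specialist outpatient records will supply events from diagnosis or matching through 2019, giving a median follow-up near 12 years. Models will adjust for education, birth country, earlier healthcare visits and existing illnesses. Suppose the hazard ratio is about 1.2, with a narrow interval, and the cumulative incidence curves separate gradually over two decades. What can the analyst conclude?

Let's sketch what extra medical attention would do to these curves. If the work-up around bowel disease diagnosis uncovered existing heart failure, we would see an early jump, followed by a stable or narrowing gap as controls were diagnosed later. Instead, we have separation building over two decades. Continuing check-ups could contribute, but they would need to generate about one in six of the patients' diagnoses to explain everything. That seems unlikely, since bowel follow-up rarely includes cardiac testing and heart failure usually declares itself through symptoms. Dropping the first year and restricting to admissions primarily for heart failure would check this.

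Next we consider confounding, because a narrow interval says nothing about unmeasured smoking, weight or activity. Modest differences could move a ratio of 1.2. However, smoking is associated in opposite directions with Crohn's disease and ulcerative colitis, and we have partly captured lifestyle through education and existing illness. This limits causal claims without undoing the association.

We can conclude that people with inflammatory bowel disease have a modest, sustained increase in diagnosed heart failure, with a rate about 20% above that of comparable controls, and that detection around diagnosis is unlikely to explain it. We should report the absolute difference, allowing for competing deaths, and leave open whether inflammation, treatment or shared risk factors are responsible.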